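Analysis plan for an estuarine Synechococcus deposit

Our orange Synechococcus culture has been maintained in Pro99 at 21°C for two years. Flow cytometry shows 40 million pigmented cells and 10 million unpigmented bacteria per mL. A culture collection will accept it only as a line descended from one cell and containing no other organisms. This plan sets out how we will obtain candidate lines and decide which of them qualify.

We will grow colonies from dried spots on a membrane above live helper bacteria. Pour-plate colonies often remain contaminated, probably because bacteria swim through the gel, while liquid dilution removes partners the cyanobacteria often need. The membrane admits chemical support, and drying stops swimming.

1. We will passage during exponential growth to lower heterotrophs from 20% toward less than 10%, recounting by SYBR Green and pigment fluorescence.
2. We will grow Alteromonas helpers to mid-exponential phase in marine broth.
3. We will boil 0.3% low-melting-point agarose in sterile seawater. Pro99 nutrients, fresh sodium sulfite to 1 mM, and sodium bicarbonate to 6 mM go in at 45°C, followed by 100,000 helpers/mL at 35°C. Dishes of 15–20 mL will cool for at least ten minutes.
4. We will dilute Synechococcus to 500, 250, and 125 cells/mL, giving mean inputs, λ, of 5, 2.5, and 1.25 per 10 µL.
5. Each dish will receive a 47 mm, 0.2 µm polyethersulfone filter, followed immediately by twelve 10 µL spots. **Every spot must dry completely**, which takes 30–60 minutes under laminar flow.
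6. Sealed dishes will incubate upright at 21°C in the usual light, without heat from below, which causes condensation. Separate undiluted spots and pour plates will serve as controls. Dense spots should grow within two weeks, and colonies in four to six. If only controls grow, we will change helpers.
7. We will compare colonies per spot with λ. Full recovery predicts an empty fraction of exp(−λ), or 29% at 1.25. Agreement will support single-cell origin, while much lower recovery will leave it uncertain.
8. We will pick many separate colonies from the most dilute spots into 200 µL of medium, then transfer 20 µL into 180 µL of marine broth.

Qualifying lines must leave broth clear for three days and show no SYBR-stained cells lacking chlorophyll, including after scale-up. Contaminated lines will be replated.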